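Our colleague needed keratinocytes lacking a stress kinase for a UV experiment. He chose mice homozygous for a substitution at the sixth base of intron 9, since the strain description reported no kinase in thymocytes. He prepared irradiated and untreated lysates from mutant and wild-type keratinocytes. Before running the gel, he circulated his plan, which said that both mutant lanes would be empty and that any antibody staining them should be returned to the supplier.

That rule could condemn a good antibody for detecting real kinase. This substitution may only weaken splicing, and absence in thymocytes does not establish absence in keratinocytes. The GCN2 allele Atchoum is similar: although described as blank in macrophages, it yields protein in fibroblasts regardless of UV.

He should anticipate a band in both mutant lanes, add validated deletion keratinocytes to the same membrane, and probe for total kinase. If only the deletion lacks the band, his mutant retains protein, and experiments requiring complete absence should use the deletion.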